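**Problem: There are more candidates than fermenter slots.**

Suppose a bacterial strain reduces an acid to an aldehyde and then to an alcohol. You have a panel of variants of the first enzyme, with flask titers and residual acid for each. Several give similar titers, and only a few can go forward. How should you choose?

**What to watch for.** Breaking the tie by speed or acid consumption can eliminate your best producer. In Corynebacterium glutamicum making 1,5-pentanediol, the reductase variant MAP1040 M296E is about tenfold less efficient than wild type and leaves acid in flasks. In batch fermenters it leaves none, grows twice as dense and makes about half again as much product.

Why would slowness help? The best guess is that toxic aldehyde stops outrunning its removal, with savings in ATP and NADPH as the runner-up. Why would flasks miss it? Perhaps their flux is too low or their titers too scattered.

**Procedure.**

1. Find out whether your strain behaves this way. Run duplicate batch fermentations of wild type, wild type under a weaker promoter, and one slow variant that maintains flask titer.
2. To identify that variant beforehand, compare kcat/Km. Follow NADPH oxidation at 340 nm and 30 °C in 1 mL of 100 mM HEPES (pH 7.5), 10 mM MgCl2, 0.5 mM ATP and 0.1 mM NADPH, with 50–100 µg purified enzyme and 5–200 mM substrate.
3. Sample the fermenters over time for product, acid, biomass and chemically trapped aldehyde.
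4. If both low-activity strains win, try a spread of activities next. Admit variants whose flask titers fall within the scatter of wild type, regardless of residual acid.
5. Confirm the winner in fed-batch. With the aldehyde reductase YqhD downstream, M296E loses some of its lead, stalls and accumulates acid. In that pathway, substituting GOX1801 clears the acid and about doubles fed-batch titer.

**Decision.** If neither low-activity strain beats wild type, keep the faster enzyme and investigate the downstream step. Until you know, reserve fermenter space for one slow variant.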